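When you measure endocytosis with sulfo-NHS-SS-biotin, surface label that survives MesNa stripping is counted as internalized protein. Treating everything captured on streptavidin as endocytosed therefore inflates uptake, especially for low-uptake proteins.

Results differ between labs, for unknown reasons, so measure your own residual. In HeLa cells it can be under 0.1% of the surface label (by calibrated blot) or about 2% (by flow cytometry), and other preparations can leave more. Uptake varies too, for example about 15% in HeLa and 20–50% in glioma cultures. A clean confocal image isn't enough, because a 2% residual is barely visible there.

The residual is uncleaved biotin still exposed on the surface. Why it escapes reduction is unknown.

**Find out whether it matters**

Compare unlabeled, unstripped, never-warmed stripped and warmed stripped cells by flow cytometry, staining with fluorescent streptavidin after fixation and permeabilization. Subtract the unlabeled background and take unstripped cells, kept cold, as the total. Never-warmed stripped cells give the residual fraction, r. Subtract that from the warmed value to estimate uptake, f. The contaminating share is:

r(1 − f) / [f + r(1 − f)]

At 15% uptake, a 0.1% residual makes up under 1% of the signal, and a 2% residual about 10%. At 2% uptake, a 2% residual makes up half. Don't count on individual proteins sharing the bulk residual or uptake.

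**Strip, then mask if needed**

These conditions work, with cells kept at 0–4 °C and washed in Mg/Ca-PBS:

1. Strip three times in darkness with 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. In some protocols, 100 mM MesNa suffices.
2. Rinse, quench with 5 mg/mL iodoacetamide for 10 minutes in darkness, and wash.
3. To mask, incubate intact cells with 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA for 30 minutes.
4. Wash extensively before reductant-free lysis, since leftover streptavidin would bind internalized biotin.

In HeLa cells, masking removes the detectable surface label that stripping leaves and preserves internal label. Confirm that your never-warmed signal falls while uptake after subtraction holds. If background doesn't fall, check for damaged cells or accidental warming.

It isn't established that the mask holds through lysis and capture, or prevents false identifications beyond subtraction alone. For mass spectrometry, always process a never-warmed, stripped control identically to show each protein's background. Subtract its peptide areas before calculating ratios, and distrust proteins near that background.

**Decide**

For bulk flow cytometry, or when contamination is negligible even for your low-uptake proteins, subtraction is enough. Otherwise, mask, verify and still subtract.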